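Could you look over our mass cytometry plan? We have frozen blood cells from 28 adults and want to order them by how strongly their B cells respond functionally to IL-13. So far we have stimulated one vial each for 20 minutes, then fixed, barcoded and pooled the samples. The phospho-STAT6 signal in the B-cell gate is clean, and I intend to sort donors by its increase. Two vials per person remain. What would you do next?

Use one vial to measure next-day CD23 induction, and base your order on that. People express different amounts of IL-13Rα1-LOR1a, a truncated receptor that supports STAT6 phosphorylation but antagonizes the full-length receptor's later effects. A poor responder can therefore look excellent at 20 minutes on any instrument. Adding a surface receptor antibody will not help, since it detects both forms.

1. Negatively select B cells and culture them with and without 20 ng/mL IL-13. Try a few donors first, lowering the dose if almost every cell turns positive.
2. At about 24 hours, stain both cultures for viability, CD19 and CD23.
3. Score each donor as the CD23-positive percentage of live B cells with IL-13 minus that without it. Freshly isolated cells are an unsuitable baseline because their CD23 drops in culture.
4. Plot this score against your existing pSTAT6 values. Strong phosphorylation with little induction suggests a downstream defect.
5. Confirm the extremes with the last vial.

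Donor evidence for this mismatch is limited, so let your plot show how much it affects your panel.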